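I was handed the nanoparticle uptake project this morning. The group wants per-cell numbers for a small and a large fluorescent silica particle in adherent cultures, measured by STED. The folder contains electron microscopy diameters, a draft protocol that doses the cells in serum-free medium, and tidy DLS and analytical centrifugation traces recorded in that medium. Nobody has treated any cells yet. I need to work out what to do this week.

What I need is separable spots on real cells, and the traces cannot promise that. Silica that stays dispersed in a tube can still agglomerate on membranes when serum is absent. A deposit micrometres across would saturate the photodiodes and give watershed nothing to divide. If I backed off the excitation, I would lose the single particles. I will therefore change the draft to complete medium with 10% fetal bovine serum.

I want both sizes near N = 9 × 10¹⁰ particles/mL. The mass concentration is C = Nρπd³/6, taking d from electron microscopy and ρ as 1.8 g/cm³. I should resist going higher, since even serum may not prevent clumping then.

I will dilute the aqueous stocks just before use and replace the medium in a 12-well plate with 1 mL per well. After five hours at 37 °C in the CO₂ incubator, I will wash twice and fix.

The decision point is one trial coverslip per size. More DLS would not settle it, especially as serum proteins can mask very small particles. I need to see discrete dots without big surface clumps, or else I lower the dose. The evidence for these conditions is narrow, and our cells may differ. I will also measure lactate dehydrogenase release to confirm that membranes are intact.

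Once that passes, I can take whole-cell stacks at roughly 30 nm per pixel and 130 nm per slice. Deconvolution comes first, followed by Otsu thresholds and watershed. Only objects entirely within the filled membrane outline will count.

My report will distinguish objects from particles. For clusters of width w, I will give w/d, 0.91(w/d)² and 0.74(w/d)³ as rough chain, sheet and sphere estimates, noting that blur and bleaching distort them. I will label everything as uptake with serum. If the group truly needs serum-free conditions, I may only be able to offer qualitative confocal images.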